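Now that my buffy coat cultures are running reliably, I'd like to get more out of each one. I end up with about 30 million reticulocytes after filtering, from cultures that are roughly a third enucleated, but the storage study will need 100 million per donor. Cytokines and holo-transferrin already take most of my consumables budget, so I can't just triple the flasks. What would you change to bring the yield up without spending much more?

If you differentiate in IMDM, I'd try changing that first, because it can limit enucleation even with plasma added.

1. Try human plasma-like medium (HPLM) with 2% human serum, holo-transferrin (500 µg/mL) and EPO (3 U/mL). Feed on days 3 and 6, omitting EPO from day 3, and harvest around day 8. This may nearly double your yield, but it's less established, so compare bases in small wells from three donors with matched supplements, counting reticulocytes per cell seeded. Check deformability and storage hemolysis before committing.
2. Check filtration losses. Multiply your total count by the enucleated fraction and compare that with what you collect. If recovery is below about 60%, prewet the filter, load a dilute suspension by gravity, and rinse with several volumes of buffer containing 0.5% albumin. Spinning through Percoll first helps if free nuclei are clogging it.
3. Wash out SCF and any dexamethasone thoroughly, as both delay maturation. If you keep IMDM, compare harvests two and four days later, with and without 5% AB plasma plus heparin (3 U/mL).
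4. Add two days of expansion, keeping cells below 1 million/mL. One extra doubling doubles the harvest, though it needs more medium and can reduce enucleation if pushed too far.
5. Pay for that medium by dropping IL-3 after the first week. Also try halving the holo-transferrin, checking that pellets stay equally red.

Going from 33% to 55% enucleation and from 50% to 70% recovery would give about 70 million, so you'd need less than one extra doubling. If you still fall short, freeze spare early erythroblasts for a second run, or scale down the storage aliquots.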